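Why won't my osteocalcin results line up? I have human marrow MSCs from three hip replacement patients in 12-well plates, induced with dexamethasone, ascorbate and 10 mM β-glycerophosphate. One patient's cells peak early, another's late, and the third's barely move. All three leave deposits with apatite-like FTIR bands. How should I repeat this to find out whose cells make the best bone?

**Accepted answer:** Swap the β-glycerophosphate for 3 mM sodium phosphate at pH 7.4. Your cells currently set their own phosphate dose through alkaline phosphatase, so it changes with patient, time in culture and every feed. Osteocalcin responds to that dose.

Those FTIR bands can't exclude nonspecific precipitate, either. Dissolve the deposits in acid, run colorimetric calcium and phosphate assays, and be suspicious of molar ratios far under 1.63.

Not every lab finds the same thing, so test used medium from each patient's wells to see whether phosphate really holds steady.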